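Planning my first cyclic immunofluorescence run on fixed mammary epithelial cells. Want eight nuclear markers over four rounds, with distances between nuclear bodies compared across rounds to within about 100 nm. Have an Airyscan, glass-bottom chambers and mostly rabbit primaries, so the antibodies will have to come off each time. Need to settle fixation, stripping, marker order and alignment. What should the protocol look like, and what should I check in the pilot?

I'd base this on the published 4i protocol. Fix in 4% formaldehyde for 15 minutes and permeabilize in 0.5% Triton X-100 for 15 minutes. Block each round in 1% BSA with 150 mM maleimide. Image in 700 mM N-acetylcysteine at pH 7.4, which stops light from crosslinking antibodies in place. Strip three times for 10 minutes in 0.5 M glycine, 3 M urea, 3 M guanidinium chloride and 70 mM TCEP at pH 2.5.

Pair each rabbit primary with another species, or premix two rabbit primaries separately with different fluorescent anti-rabbit nanobodies. Put weak or fragile epitopes first, abundant ones last, and your most important pair in the same round.

Acquire stacks at about 40 nm pixels and 150 nm steps, with DAPI every round. Register each nucleus rigidly in 3D on DAPI, and correct chromatic offsets with 100 nm multicolor beads.

In the pilot, check stripping with secondary alone, and compare each marker on fresh and thrice-stripped cells. Most importantly, restain one punctate marker, such as a centromere protein, in all four rounds. Its scatter after registration is your real error, and should be below about 50 nm. Expect z to be worse. Compare the same nuclei's volumes across rounds too, since sudden acidification can shrink even fixed nuclei, which rigid registration can't correct. This stripping buffer may leave no lasting change once you're back at pH 7.4, but check. If nuclei deform, try longer fixation, or switch to DNA-barcoded antibodies, which avoid harsh stripping.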